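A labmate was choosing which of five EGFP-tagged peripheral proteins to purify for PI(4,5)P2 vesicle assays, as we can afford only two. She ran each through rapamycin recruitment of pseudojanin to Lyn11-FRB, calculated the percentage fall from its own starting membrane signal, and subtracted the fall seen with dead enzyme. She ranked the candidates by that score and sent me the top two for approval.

I would hold the order, because the ranking may partly reflect sensitivity to Lyn11-FRB. A candidate already displaced by the anchor has little left to lose and could finish last despite needing the lipid. Percentages hide that starting deficit, and subtracting a control containing the same anchor cannot recover it. This interference is known from a single protein, so each candidate needs checking.

Image each one alone, with anchor, and with the entire system, under matched expression, total DNA and timing. Tabulate unnormalized L = 100 × membrane/(membrane + cytosol) from mean intensities. Include free EGFP, since the largest possible percentage fall is 100 × [1 − L(EGFP)/L(baseline)]. Set aside the rank of any candidate whose baseline the anchor lowers.

Before rejecting low scorers, give them about 14 hours with constitutively active 5-phosphatase IV and no anchor. Compare with inactive enzyme and candidate alone, checking in other wells that the PI(4,5)P2 reporter relocates and the phosphatidylserine reporter holds. Candidates displaced only by active enzyme rejoin the shortlist. Vesicles with and without phosphatidylserine can then test direct binding.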